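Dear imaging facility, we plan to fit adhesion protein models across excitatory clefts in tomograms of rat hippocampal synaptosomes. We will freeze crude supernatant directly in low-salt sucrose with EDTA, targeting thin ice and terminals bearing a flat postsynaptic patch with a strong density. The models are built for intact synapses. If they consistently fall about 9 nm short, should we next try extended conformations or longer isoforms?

Dear colleagues, both options treat the gap in a broken specimen as a fixed reference. A junction can loosen during extraction without coming apart, and anything sized for the original will then appear too small. In your case, a correct model could be stretched to fit a distance created by isolation, leaving you with a conformation that neurons never use.

Synaptosomes whose postsynaptic side is an open patch can have clefts of about 40 nm, compared with 31 nm in intact cells, despite a well-preserved density. That would account for your shortfall. A change in the surviving adhesion molecules is one possible cause, and the widening may not occur with other protocols.

Before changing models, let us image terminals with sealed postsynaptic compartments on the same grids. These tend to stay near 32 nm and share your tissue, buffer and imaging conditions. We would classify membranes in three dimensions first, then measure each class separately in every preparation, using the same landmarks as your models. If the sealed clefts are narrower and agree with intact synapses, repeat the fitting in those.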